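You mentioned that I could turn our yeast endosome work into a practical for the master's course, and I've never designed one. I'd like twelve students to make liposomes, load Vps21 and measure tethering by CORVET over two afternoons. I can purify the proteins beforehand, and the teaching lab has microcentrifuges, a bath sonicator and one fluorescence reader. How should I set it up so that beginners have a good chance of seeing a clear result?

I'd run a fluorescent pelleting assay in six pairs, with liposome preparation on the first afternoon and tethering on the second. Budget for 10 mol% PI3P, as CORVET tethers poorly at the customary 1 to 2%. His-tagged Vps21 on nickel lipids is easiest for beginners, though prenylated Vps21 is safer with this mix.

- Beforehand, dry films containing, in mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA (all dilinoleoyl), 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 rhodamine-PE. Plain PC/PE or palmitoyl-oleoyl versions can fail even with high PI3P. For the tagged Rab, replace 5 mol% PC with nickel-NTA lipid. Preload Vps21 with GTP or GDP and remove the EDTA, which strips nickel.
- On day one, students hydrate to 2 mM lipid, sonicate until translucent and practise removing supernatants. Store the liposomes at 4 °C.
- On day two, they pre-spin the liposomes, bind Vps21 for 20 minutes and set up duplicate 100 µl reactions containing liposomes alone, Vps21-GTP alone, CORVET alone, and CORVET with each Rab form. Start near 0.25 mM lipid, 1 µM tagged Rab and 100 nM CORVET.
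- After 20 minutes, they spin, take the top 50 µl and read it in 0.1% Triton X-100 against an unspun sample. The fluorescence lost gives the percentage pelleted.

Rehearse with the teaching equipment, since liposome size and Rab density may shift the PI3P needed. Try five-minute spins at 2,000 to 10,000 g to find the best separation from the blank. Bath sonication is the least reliable step, so bring tested liposomes extruded to 100 nm as a backup, plus your rehearsal data. Stagger the pairs at the reader and pool their results.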